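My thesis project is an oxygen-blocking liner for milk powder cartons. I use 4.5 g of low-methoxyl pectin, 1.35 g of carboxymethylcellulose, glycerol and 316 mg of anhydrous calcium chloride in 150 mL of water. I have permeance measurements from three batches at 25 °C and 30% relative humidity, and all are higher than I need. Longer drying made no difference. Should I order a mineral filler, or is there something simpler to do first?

Before buying filler, make a batch with 531 mg of anhydrous calcium propionate in place of the chloride. That preserves your 2.85 mmol of calcium, as would 502 mg of calcium acetate monohydrate.

Equal calcium does not guarantee an equal barrier, because the accompanying anion shifts the pH. You can estimate pectin's ionized fraction as 1/(1 + 10^(3.5 − pH)). Chloride leaves the blend near pH 3.5, or half ionized, while these mildly basic salts give 4.4–4.8, or about nine-tenths and above. The extra carboxylates probably allow more crosslinks, slowing oxygen.

Dissolve the salt in a quarter of your water and trickle it into the polymers at 75 °C with strong stirring. After 30 minutes, cool and verify the pH. Spread with a 1.2 mm blade gap if pouring is difficult, then dry at 40 °C for 18 hours.

The evidence is inconsistent across labs and rests on dry films containing oleic acid, so your glycerol films may respond differently. Run replicate chloride controls at 30% humidity, and judge by permeance multiplied by thickness.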